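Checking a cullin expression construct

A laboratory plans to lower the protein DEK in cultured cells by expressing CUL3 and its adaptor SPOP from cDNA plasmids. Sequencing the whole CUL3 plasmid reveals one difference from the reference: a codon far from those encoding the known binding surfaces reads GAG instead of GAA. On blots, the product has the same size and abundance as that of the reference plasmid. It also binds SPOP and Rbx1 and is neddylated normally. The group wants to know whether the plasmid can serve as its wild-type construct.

It can. Begin by translating the codon. GAA and GAG both specify glutamate, so this plasmid encodes wild-type CUL3.

More work would be needed if an amino acid had changed. Even a mild replacement away from known interfaces can leave a ligase assembled and neddylated while impairing degradation, apparently by loosening the adaptor's hold on substrate. Such a protein should not be called neutral until adaptor–substrate binding has been measured in its presence and cells carrying it have been tested for a response to ligase depletion. Here there is no replaced residue to have that effect. A synonymous change can alter expression, but the blots have already addressed this, and a cDNA has no native introns to be removed incorrectly.

Proceed with the ordinary routine.

1. Record the change as synonymous on the plasmid map, and file the sequence with the blots.

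2. Transfect a range of CUL3 doses with a fixed amount of SPOP plasmid. Keep total DNA constant with empty vector, and include a sample with no added CUL3.

3. Harvest all samples at the same time. Blot for DEK, CUL3, SPOP and a loading control, keeping the signals within the linear range.

4. Divide each DEK signal by its loading control, and express the result relative to the sample with no added CUL3.

5. Choose a dose that clearly lowers DEK without reaching the plateau, and confirm the effect in independent transfections.

If DEK does not fall, troubleshoot as you would for any wild-type construct. Transfection may be poor, endogenous CUL3 may already be sufficient, or the ligase may not control DEK in these cells. The codon difference gives no reason to add recruitment or depletion experiments, and the plasmid can go into use as the wild-type reference.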